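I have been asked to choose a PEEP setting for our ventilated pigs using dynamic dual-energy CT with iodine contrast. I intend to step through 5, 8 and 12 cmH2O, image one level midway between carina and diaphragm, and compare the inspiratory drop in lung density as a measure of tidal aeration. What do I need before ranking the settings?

I need to know what slides into my plane. In contrast-enhanced dynamic pig scans, this region is denser cranially, so inspiration probably imports tissue that hides some of the drop. Other labs' findings vary, so I'll test ours.

In a few pigs at each PEEP, I'll acquire three adjacent 5 mm slices simultaneously during ventilation, compare their densities phase by phase, and follow a vessel branch. I'll compare settings on uncorrected fixed-plane drops, calling a drop probably conservative only where density increases cranially and the branch moves caudally.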